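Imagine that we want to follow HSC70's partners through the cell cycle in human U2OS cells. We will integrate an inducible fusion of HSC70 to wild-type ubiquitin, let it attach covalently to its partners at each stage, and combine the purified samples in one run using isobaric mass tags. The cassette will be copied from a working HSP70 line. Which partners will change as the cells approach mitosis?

That ubiquitin still has lysine 48. In U2OS cells, such an HSC70 trap yields almost no significant partners, leaving us little to follow through the cycle. Substitute arginine, making K48R, and you get hundreds or more. My own suspicion is that chains built on that lysine send the catch to the proteasome. HSP70 works with either ubiquitin, so its cassette offers no reassurance. With another bait or cell line, we would pilot both versions, favoring K48R. Here, we put K48R into the trap and its nonconjugating control before making any cell lines.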